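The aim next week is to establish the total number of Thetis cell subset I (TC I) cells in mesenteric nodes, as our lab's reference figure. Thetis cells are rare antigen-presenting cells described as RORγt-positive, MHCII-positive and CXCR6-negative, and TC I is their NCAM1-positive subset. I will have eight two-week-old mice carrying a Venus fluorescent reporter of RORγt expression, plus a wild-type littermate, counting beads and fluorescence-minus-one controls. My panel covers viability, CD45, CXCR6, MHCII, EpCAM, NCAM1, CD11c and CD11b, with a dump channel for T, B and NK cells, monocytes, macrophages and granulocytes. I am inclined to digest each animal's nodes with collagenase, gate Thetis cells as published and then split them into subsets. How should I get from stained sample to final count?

Rarity sets our counting precision. If a pup's nodes yield a few million cells and TC I makes up around one in ten thousand, we have a few hundred. Recording 200 gives about 7 percent sampling error, and several thousand beads add under 2 percent, both tolerable across eight animals. Digestion might lose a few tens of percent, which beads cannot correct, but collagenase is appropriate and any such reference describes recovered cells.

NCAM1 might suggest NK contamination, but mouse NK cells generally lack it and are dumped anyway. The more plentiful MHCII-positive ILC3s are largely removed by CXCR6, and requiring NCAM1 reduces their contribution further.

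The Venus gate could matter much more. TC I is the Aire-expressing subset, and RORγt can decline as Aire-expressing cells of this family mature. Venus reports recent expression and does not permanently mark a lineage. With a half-life of around a day, a cell starting tenfold above background would fade into it three or four days after switching off, well within a two-week-old's lifetime. If a third to a half were dim, the true total would be 1.5 to two times our count. That bias would dwarf counting error and recur in every mouse. The wild-type littermate locates background, but cannot tell us how many TC I cells lie within it.

Gating on Venus first therefore risks an undercount, which I think reasonably likely, although its size is uncertain. We should add beads, acquire nearly the whole sample and gate live, single, CD45-positive, dump-negative, CXCR6-negative, MHCII-high cells. We then identify the NCAM1-positive cluster, using its Venus-positive members to locate the matching EpCAM, CD11c and CD11b profile, and only afterward split it by Venus. For each mouse, we multiply events by beads added over beads acquired and divide by the fraction of tissue stained. Our reference should give the mean and spread of that total, listing Venus-positive cells and presumptive Venus-negative TC I separately.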